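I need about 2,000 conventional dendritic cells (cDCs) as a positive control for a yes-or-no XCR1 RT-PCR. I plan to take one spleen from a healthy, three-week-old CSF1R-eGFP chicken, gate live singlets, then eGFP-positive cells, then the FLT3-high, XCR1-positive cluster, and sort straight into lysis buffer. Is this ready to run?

You are relying on a transgene to find a cell type, and transgenes can leave part of their target untouched. Rx-cre, for example, spares patches of mouse retina from gene deletion, making the gene seem less necessary than it is. Your reporter also has a gap: some 20% of splenic cDCs are eGFP-negative or low, although their surface CSF1R matches the others'. Anyone counting total cDCs must therefore gate on FLT3 and XCR1 without requiring green.

But omitted cells mislead only when the answer depends on the whole population. You need a small sample containing XCR1 RNA, and the green cDCs will amply supply it. Run the sort as written, eGFP gate included.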